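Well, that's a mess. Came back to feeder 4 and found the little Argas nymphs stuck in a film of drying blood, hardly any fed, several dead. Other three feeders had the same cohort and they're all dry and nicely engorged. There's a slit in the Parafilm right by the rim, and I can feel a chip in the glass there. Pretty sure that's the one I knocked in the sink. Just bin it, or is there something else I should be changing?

Yes, bin it, in the contaminated glass waste. The chip almost certainly cut the stretched Parafilm and let blood seep over the nymphs. With the same cohort feeding well on the other three, there's no reason to change your routine.

Get the survivors out now, since drying blood glues their legs and can block their spiracles. Soften it with a little lukewarm water before lifting them with a fine brush, rinse briefly, and let them walk dry on filter paper. Put them in their own tube at the usual temperature and humidity, and remove any dead over the next couple of days. Offer the active, unfed ones another meal in about a week. Give partly fed ones longer, as they may moult anyway.

Before the next run, wipe a cotton bud around every rim, including the replacement's, because it snags on chips too small to see. Then let each filled, warmed feeder stand for five minutes and blot the membrane and edge with white tissue before adding ticks. Any pink means it needs a fresh membrane.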